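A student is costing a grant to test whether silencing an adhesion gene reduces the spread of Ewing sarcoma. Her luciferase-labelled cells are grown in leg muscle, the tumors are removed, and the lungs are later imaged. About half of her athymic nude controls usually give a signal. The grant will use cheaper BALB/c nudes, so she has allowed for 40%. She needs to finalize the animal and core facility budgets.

**Is 40% a safe allowance?**

No. Expect almost no luminescent lungs. Metastases may be just as common in this host, yet too small to image.

**What should she budget for?**

She needs evenly spaced histological sections from every lung, with group sizes based on histological incidence. Detecting 60% versus 30% takes about 42 evaluable mice per arm (80% power, two-sided 5% significance).

**What should she fund first?**

Evidence is thin and laboratories disagree, so she should compare imaging with histology in about ten untreated BALB/c nudes.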